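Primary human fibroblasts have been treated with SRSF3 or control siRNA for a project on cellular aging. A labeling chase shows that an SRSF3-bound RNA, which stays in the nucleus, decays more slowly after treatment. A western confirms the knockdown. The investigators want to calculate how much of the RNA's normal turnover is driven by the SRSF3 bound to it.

The usual calculation assigns the whole drop in decay rate to bound SRSF3, which assumes without checking that the decay machinery stayed constant. In HeLa, SRSF3 knockdown also reduces the exosome adaptor NEXT.

Take a simple illustrative model:

k = N(a + bS).

Here N is NEXT activity and S is SRSF3 abundance, both equal to 1 in controls. The constant a describes decay without recruitment by SRSF3, and b describes the direct contribution. Complete knockdown leaves k = Na, so the measured drop is:

Δk = b + a(1 − N).

The drop therefore overstates b whenever NEXT is lost and a is positive. Decay can slow even when b is zero and binding does nothing.

It follows that N needs its own measurement. Blot RBM7, ZCCHC8 and MTR4 against titrated control lysate, since HeLa evidence cannot establish what fibroblasts do. Assay a known NEXT substrate for function. If all are unchanged, N is probably near 1. If the proteins fall, report direct or indirect promotion of turnover. Do not insert band intensities as N, because activity need not be proportional to abundance.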